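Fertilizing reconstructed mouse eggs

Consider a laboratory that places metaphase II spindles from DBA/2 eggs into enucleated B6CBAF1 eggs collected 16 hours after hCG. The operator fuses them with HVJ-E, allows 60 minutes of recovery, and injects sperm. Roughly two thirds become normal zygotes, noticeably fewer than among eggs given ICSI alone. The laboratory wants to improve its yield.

The first thing to change is when the sperm enters. Even HVJ-E-mediated transfer can release an egg from arrest, probably through calcium entry, and recovery then gives meiosis time to advance unfertilized. A newly fused membrane may also withstand injection poorly. Reversing the order can close most of the gap.

Perform ICSI on intact recipients, avoiding the spindle, and move them at once to cytochalasin B at 1.2 µg/mL for 5–10 minutes. Enucleate with a 15 µm bore and take the replacement spindle with a 12 µm bore. Treat half of that karyoplast with HVJ-E for 40–60 seconds, then hold it against the egg beneath the zona for 3–5 minutes. Rinse well after fusion so that the polar body can emerge. Keep batches small, because delays after injection are untested.

Score the fraction of reconstructed eggs showing two pronuclei and a second polar body. Reports from different laboratories disagree, and younger eggs may gain less. Confirm the benefit with about 80 age-matched eggs per order, run in shared sessions with ICSI-only controls.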